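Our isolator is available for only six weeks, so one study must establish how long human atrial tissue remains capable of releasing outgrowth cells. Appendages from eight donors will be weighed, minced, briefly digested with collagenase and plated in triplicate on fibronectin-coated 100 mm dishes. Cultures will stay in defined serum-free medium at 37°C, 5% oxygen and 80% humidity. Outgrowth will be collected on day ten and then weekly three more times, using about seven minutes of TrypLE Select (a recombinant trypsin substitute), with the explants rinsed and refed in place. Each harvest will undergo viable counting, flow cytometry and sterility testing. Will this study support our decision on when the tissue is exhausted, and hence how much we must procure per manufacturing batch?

A falling harvest will be read as tissue exhaustion, so I need to know whether anything else declines over the month. Could 80% humidity concentrate the medium? Some water will evaporate, but a covered 100 mm dish holds a fairly large volume, and refeeding resets it, so I would not expect a progressive effect. Are eight donors enough? With weighed tissue and triplicates, they should give a workable estimate of yield and spread. Does the schedule fit? Harvests fall on days 10, 17, 24 and 31, inside the 42 available, although tissue still productive at the end would give only a minimum lifespan.

Is the dish the same at the fourth harvest as at the first? The first outgrowth crawls onto fresh fibronectin. Every later one meets a surface that has been treated with TrypLE, which cleaves after lysine and arginine and can digest the coating as well as cell attachments. By the last interval, the dish has had three exposures, totalling about 21 minutes. Rinsing removes the enzyme but restores nothing. Serum would normally supply fibronectin and vitronectin at each feed, whereas a defined medium may supply neither. The cells make some matrix themselves, but that is also digested at every harvest.

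Would this look different from exhaustion? Outgrowth requires adhesion and migration, so healthy explants on a stripped surface could release few cells or float away. The collected cells could still be viable, sterile and normal by flow cytometry. All donors would show the decline, and procurement would be set too high.

I would not base the decision on the study as written, because coating loss is a credible risk, though I am unsure of its size. Since there is only one run, I would keep one dish per donor as planned and move the explants from the other two onto freshly coated dishes after every harvest. Call the tissue exhausted only when yield per gram also collapses on fresh fibronectin, and size batches from whichever handling you adopt.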